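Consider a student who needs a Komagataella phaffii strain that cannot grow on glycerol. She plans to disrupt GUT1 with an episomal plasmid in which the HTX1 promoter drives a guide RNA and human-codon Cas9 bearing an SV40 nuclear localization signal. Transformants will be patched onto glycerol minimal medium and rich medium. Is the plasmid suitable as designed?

It is. The SV40 signal becomes a concern in this yeast when the nuclease is human-codon MAD7. That combination gives few or no GUT1 mutants, and it edits far better with the localization signal from the host's Set7 protein. The student's nuclease, however, is Cas9, and human-codon Cas9 with SV40 edits well in K. phaffii. Rebuilding her plasmid would only cost time. She should keep SV40, transform with a proven GUT1 guide, and pick colonies that grow poorly on 1% glycerol minimal plates but normally on YPD.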